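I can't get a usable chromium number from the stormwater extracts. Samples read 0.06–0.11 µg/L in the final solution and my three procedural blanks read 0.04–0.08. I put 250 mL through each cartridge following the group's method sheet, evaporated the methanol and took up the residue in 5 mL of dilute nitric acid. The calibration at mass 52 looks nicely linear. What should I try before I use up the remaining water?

Check the loading pH on your method sheet. PPL cartridges retain very little chromium from fresh water near pH 8, because its organic ligands are charged and pass through. If you didn't acidify, try one portion at pH 2 with a matching blank. Acid may reduce chromium(VI), so test an inorganic spike if speciation matters.

Before using any water, though, rerun the existing extracts and blanks in helium collision mode. Both may suffer argon-carbon interference at mass 52, from residual methanol or extracted organic matter, which clean standards won't reveal. Include your dilute acid alone and with 0.1% methanol, with and without helium. Monitor mass 53 too, although chloride interferes there.

If helium lowers the apparent chromium, interference is confirmed. Keep using it, typically at 4 to 5 mL/min. To remove the carbon, digest the fully dried residue in 0.5 mL of ultrapure nitric acid in PFA at about 120 °C, dry again and redissolve in 2% acid. Never add concentrated nitric acid while methanol remains, as they can react violently.

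If the blanks stay high, suspect contamination. Test the acid, evaporated methanol and a cartridge eluate separately, then replace or acid-clean the source. Look especially for stainless steel needles on the manifold or evaporator.

There may also be little to find. Your readings represent only 1 to 2 ng/L in the original water before blank subtraction, and inorganic chromium is poorly retained on reversed-phase cartridges. Measure total dissolved chromium on 10 mL for comparison.

Once the blanks and loading pH are controlled, try one sample made up in 1 to 2 mL. If it still doesn't exceed the blank mean by three standard deviations, report it as below detection.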